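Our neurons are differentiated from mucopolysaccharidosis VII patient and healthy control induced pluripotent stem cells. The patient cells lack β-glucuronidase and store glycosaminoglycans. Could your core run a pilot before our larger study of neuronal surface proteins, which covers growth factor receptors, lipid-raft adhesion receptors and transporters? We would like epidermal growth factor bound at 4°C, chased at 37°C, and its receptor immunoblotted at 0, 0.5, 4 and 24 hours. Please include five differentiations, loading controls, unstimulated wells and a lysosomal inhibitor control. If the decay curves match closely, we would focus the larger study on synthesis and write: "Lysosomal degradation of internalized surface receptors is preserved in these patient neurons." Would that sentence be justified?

I'll start with whether matching curves would be believable. Five differentiations address culture variability, loading controls cover input, unstimulated wells show basal receptor levels, and the inhibitor tests whether loss is lysosomal. Binding at 4°C also disrupts microtubules, but both genotypes are rewarmed, and recovery should be brief relative to a four-hour chase. The gap between 0.5 and 4 hours could hide a moderate delay, and resynthesis will contribute by 24 hours, so I would tie any claim to the sampled times.

Then there is the epidermal growth factor itself. It starts the clock, but it also selects the route. The activated receptor is ubiquitinated and actively sorted into the internal vesicles of endosomes, making it unusually efficient lysosomal cargo. Its band disappears once the protein is cleaved, so a partly impaired lysosome might clear this single pulse on schedule.

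Would the other proteins follow suit? Raft adhesion receptors and many transporters depend on different uptake signals, repeated recycling and slower delivery to lysosomes. That would matter less if the disease affected every route equally. However, glycosaminoglycan storage can cause secondary accumulation of gangliosides and cholesterol, the lipids that govern raft sorting. Some adhesion receptors also bind glycosaminoglycans directly. These proteins could therefore linger in endosomes while the epidermal growth factor receptor disappears normally. I don't know that they do in these neurons, but none of the pilot's controls would reveal it.

That affects the larger study, because focusing on synthesis could lead us to attribute slow clearance to increased production in two of its three protein classes.

So the proposed sentence would not be justified. I would run the pilot as requested and, if the curves match, write: "Ligand-induced lysosomal degradation of the epidermal growth factor receptor was comparable in patient and control neurons at the times sampled." I would keep both degradation and synthesis in the larger study, measuring turnover directly for the adhesion receptors and transporters.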